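RNA-binding mutants of HIV integrase are meant to reveal what that contact contributes to viral maturation. However, the altered residues also bind the host protein INI1. Both interactions disappear together, so a defect shows that the surface matters without showing which partner does.

Sec22b knockdown is meant to reveal how one membrane traffic route helps immune cells display antigen. It can also deplete endosomes that assist the same process, perhaps by sending their contents astray, and standard organelle stains miss this. The mechanisms differ, but each experiment assigns two losses to one cause unless the measurements reach beyond the intended target. Consider a case from genetics.

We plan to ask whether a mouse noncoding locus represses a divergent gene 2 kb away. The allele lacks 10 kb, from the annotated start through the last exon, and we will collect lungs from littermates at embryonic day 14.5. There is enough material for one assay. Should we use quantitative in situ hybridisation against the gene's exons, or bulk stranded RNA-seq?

The deleted DNA is our shared surface. Besides encoding the RNA, it may hold termination signals for both strands, while the promoters that depend on them may lie outside the annotation and survive. An antisense RNA that once ended there could now extend into the divergent gene. Like the standard stains, an exon probe would give no warning. It would simply brighten, suggesting lost repression even if the gene's promoter were unchanged. How commonly this explains such a rise is not established.

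Sequencing is the better choice, provided that it is read as coverage, since gene totals conceal the same error. Display uniquely mapped reads for each strand and genotype through both flanking genes. Identify wild-type transcripts whose starts are spared and whose ends are deleted. Then compare stranded counts in windows common to both alleles, from the surviving promoter to the first breakpoint and from the second breakpoint to the neighbour. Confirm any extension by strand-specific RT-PCR. Where one enters the gene, attribute the change to the allele and leave the question of repression open.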